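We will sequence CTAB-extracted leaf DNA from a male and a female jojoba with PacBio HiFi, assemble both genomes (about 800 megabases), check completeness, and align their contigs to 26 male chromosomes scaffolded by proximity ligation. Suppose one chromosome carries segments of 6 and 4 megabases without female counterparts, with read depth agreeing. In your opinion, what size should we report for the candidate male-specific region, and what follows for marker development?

An 800-megabase genome with 26 chromosomes averages roughly 31 megabases per chromosome. The two segments total 10 megabases, about 1.25% of the genome and a third of an average chromosome, which is plausible for a differentiated sex-determining region.

One concern is that the female assembly simply missed them. At an illustrative 30-fold HiFi coverage, Y-specific sequence should have roughly 15-fold depth in the male and almost none in the female at uniquely mappable positions. With reads of roughly 15 kilobases, 10 megabases corresponds to about 10,000 male reads. Sampling cannot plausibly remove the equivalent from the female, and an assembly gap would still leave female reads mapping to the male sequence. Agreement in depth therefore largely disposes of this concern.

The other concern is that one plant per sex confounds sex with individual genotype. Outcrossing plants carry many presence-absence differences, but these are mostly kilobases to hundreds of kilobases long and scattered across chromosomes. An ordinary polymorphism would have to be roughly ten to a thousand times larger, and occur twice on the same chromosome, to explain this result. In a dioecious species with XY sex determination, a Y-specific region is much the likelier reading. Individual variation could still shift the boundaries or affect a particular primer site.

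The size to report is about 10 megabases of candidate male-specific sequence, in segments of 6 and 4 megabases on the putative Y chromosome. Any shared sequence between them is excluded, and the full non-recombining region may be larger. Marker development can proceed from several single-copy sites in each segment, screened against the female reads and paired with an autosomal amplification control so that failed PCR is not scored as female. Testing a few dozen unrelated plants of each sex would then establish which markers are reliable for sexing seedlings.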